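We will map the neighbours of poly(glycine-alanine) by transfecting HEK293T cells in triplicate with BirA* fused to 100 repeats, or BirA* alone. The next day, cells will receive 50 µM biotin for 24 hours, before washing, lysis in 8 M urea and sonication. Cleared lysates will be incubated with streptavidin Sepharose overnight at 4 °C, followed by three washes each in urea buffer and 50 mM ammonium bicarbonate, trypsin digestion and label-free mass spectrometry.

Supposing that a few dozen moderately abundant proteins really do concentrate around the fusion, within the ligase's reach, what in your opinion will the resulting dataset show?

Endogenously biotinylated carboxylases and some sticky proteins will be among your strongest signals. However, both samples share the same cells, biotin treatment and beads, so that background should largely cancel. To hide your neighbours, it would have to exhaust the beads or crowd their peptides out of detection. With free biotin washed away, urea washes and moderately abundant targets labeled for 24 hours, neither is likely.

What cancels less exactly is the ligase itself. Free BirA* is diffuse and may be expressed at a different level from the aggregating fusion, which will shift the ratios. Still, proteins truly concentrated around the fusion should take a much larger share of its labeling than of the control's. A modest expression difference would mainly affect borderline hits, and you can gauge it with ligase and streptavidin blots.

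Extraction also differs, because some poly-GA cores may resist urea and pellet during clearing. But the biotin is attached covalently to the neighbours, so you don't need to recover the bait with them. Sonication in 8 M urea should release most associated proteins, although a few tightly trapped ones may be underrepresented.

I expect the experiment to work. You should identify hundreds of proteins or more, with the carboxylases intense but roughly equal between groups, and with most of your few dozen true neighbours reproducibly enriched in the poly-GA samples. Rank them by enrichment over BirA* alone rather than raw intensity, and read them as proteins near the fusion, whether or not they bind it directly.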